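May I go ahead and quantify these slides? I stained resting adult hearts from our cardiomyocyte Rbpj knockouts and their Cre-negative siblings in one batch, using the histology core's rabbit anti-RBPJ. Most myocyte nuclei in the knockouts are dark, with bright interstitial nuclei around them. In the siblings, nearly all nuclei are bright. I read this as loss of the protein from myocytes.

Yes, go ahead. Dark nuclei mislead when an antibody follows Notch activation, as T6709 appears to, leaving resting heart almost unstained despite its RBPJ. That calls for a total-RBPJ antibody such as D10A4. Your resting siblings already stain throughout, so that problem is absent and your reading is sound. Count myocyte nuclei and calculate loss as 1 − (knockout positive fraction ÷ sibling positive fraction). Findings with these clones vary between laboratories, so confirm while counting that each knockout field retains its positive interstitial nuclei.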